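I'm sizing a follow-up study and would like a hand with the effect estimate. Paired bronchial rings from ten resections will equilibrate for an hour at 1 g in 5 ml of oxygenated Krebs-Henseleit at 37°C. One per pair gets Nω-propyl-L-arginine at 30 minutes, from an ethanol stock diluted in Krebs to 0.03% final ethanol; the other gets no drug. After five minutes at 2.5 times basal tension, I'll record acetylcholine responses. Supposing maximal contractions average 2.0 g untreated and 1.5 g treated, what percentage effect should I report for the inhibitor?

The arithmetic is (2.0 − 1.5)/2.0, or 25%, so the question is whether that difference belongs to the inhibitor. Only the treated ring receives ethanol, which can alter smooth muscle tone. However, 0.03% by volume is just 1.5 µl in your 5 ml bath, or about 5 mM. Appreciable direct depression of contraction generally takes tens to hundreds of millimolar, and evaporation from a warm, bubbled bath will only lower the exposure. A maximal acetylcholine response is also fairly resistant to small changes in sensitivity because airway muscle has muscarinic receptor reserve. Ethanol would have to remove 0.5 g to explain the result, or 0.1 g to account for a fifth of it. My rough expectation is a few hundredths of a gram at most.

The stretch also deserves a thought, since going from 1 g to 2.5 g adds a load three times the difference you are measuring, and passive tension relaxes over minutes. Both rings get the same stretch, though, so this should largely cancel, provided your contractions are rises above each ring's baseline just before acetylcholine. The inhibitor has about 30 minutes to enter the tissue beforehand, compared with a rough diffusion time of several minutes for a small molecule through a thin bronchial wall, so it should be in place when the stretch begins.

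I would report a 25% reduction in maximal acetylcholine contraction, or 0.5 g, relative to paired untreated rings after stretch. That estimate applies to stretched bronchi, as this comparison doesn't tell you what the drug does without stretch. Size the follow-up using the 0.5 g difference and the standard deviation of the ten within-pair differences. Adding 0.03% ethanol to the follow-up controls is easy, but I would not discount the estimate for its absence here.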